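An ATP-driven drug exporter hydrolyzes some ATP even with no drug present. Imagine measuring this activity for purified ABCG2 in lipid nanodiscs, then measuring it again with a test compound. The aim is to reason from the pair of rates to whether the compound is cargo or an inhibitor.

Conventionally, a decrease means inhibition, but this assumes that carrying cargo always outpaces the drug-free cycle. In the simplest model,

rate change = fraction bound × (bound rate − drug-free rate).

Nothing here requires transport to stop when the change is negative. Topotecan, a substrate, at 50 µM slows human ABCG2 in brain lipid discs containing cholesteryl hemisuccinate, while stimulating it in liposomes.

Since the sign can depend on the preparation, retest decreases in liposomes against their own drug-free rate. Since hydrolysis doesn't measure movement, assay the compound's uptake with and without ATP before classifying it.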